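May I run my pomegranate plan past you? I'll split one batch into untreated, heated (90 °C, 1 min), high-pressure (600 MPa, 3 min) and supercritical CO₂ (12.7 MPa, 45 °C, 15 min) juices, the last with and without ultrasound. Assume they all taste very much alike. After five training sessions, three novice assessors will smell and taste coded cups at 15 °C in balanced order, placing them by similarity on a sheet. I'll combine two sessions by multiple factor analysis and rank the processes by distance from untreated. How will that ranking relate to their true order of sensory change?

Let me think about what sets those distances. Using one batch, coded cups, a fixed temperature and balanced order removes the obvious biases. What remains is the real difference between juices plus the inconsistency in where people put them. Could that inconsistency be the larger part? If one juice were obviously cooked, even three novices would set it apart. But we're assuming they all taste very much alike, and people tend to spread cups across the sheet however small the differences are. Two cups of the same juice could easily land as far apart as two treatments.

Would averaging rescue it? You have six sheets, which at best cuts random error by a factor of roughly 2.5, and they come from only three palates. Five training sessions will teach the task, but are unlikely to make such fine judgements repeatable. Multiple factor analysis will still draw a convincing map: five juices give at most four dimensions, so the first two capture at least half the variance even with random placement. And ranking asks you to resolve differences between distances that are already small.

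I'd add a blind duplicate of the untreated juice to expose the noise. For the ranking itself, I'd use difference-from-control ratings with a hidden control and several dozen assessors, accepting that some processes may tie.

As planned, your ranking will mostly reflect judging noise, bear little dependable relation to the true order, and probably reshuffle if you repeat it.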